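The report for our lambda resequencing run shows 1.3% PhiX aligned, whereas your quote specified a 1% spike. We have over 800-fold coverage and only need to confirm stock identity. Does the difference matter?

No, the difference doesn't matter. A 1% spike is a nominal target, and 1.3% is well within normal variation from library quantification, pipetting and clustering efficiency. It costs you only three extra reads per thousand, and 800-fold coverage is far more than you need.

Go ahead and map to the lambda reference, checking for coverage across the genome and the variants expected for your strain, such as cI857 or Sam7. A few other differences are common in laboratory stocks.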